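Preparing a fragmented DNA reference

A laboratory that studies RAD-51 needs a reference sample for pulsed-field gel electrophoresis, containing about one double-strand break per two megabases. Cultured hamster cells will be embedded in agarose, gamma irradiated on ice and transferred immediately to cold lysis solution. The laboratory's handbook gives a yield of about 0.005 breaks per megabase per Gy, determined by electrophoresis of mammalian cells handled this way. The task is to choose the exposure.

Divide the desired break density by the tabulated yield. This ordinary calculation is appropriate because both quantities describe physical breaks under matching conditions.

The same arithmetic is unreliable when the target is a number of RAD-51 foci. One hour after irradiation, wild-type C. elegans mid-pachytene nuclei gain approximately 0.7 foci per Gy, about threefold fewer than standard break yields imply. Doses for that purpose are chosen from focus counts, with about 12 expected at 10 Gy and 25 at 30 Gy. At 60 Gy and above, focus positions change as well. Agreement between laboratories is incomplete, and anyone using those values should check them with a local dose series.

Here, the gel detects broken DNA directly. No protein has to assemble at a break, and chilling followed by immediate lysis leaves little opportunity for repair. Neither a threefold correction nor a limit based on focus position applies.

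1. Express the target in the units of the yield. One break per two megabases is 0.5 breaks per megabase.

2. Calculate the dose as 0.5/0.005, which is 100 Gy.

3. Divide this dose by the current dose rate at the sample position to obtain the exposure time.

4. Prepare plugs with equal cell numbers. Reserve some as unirradiated controls to reveal breakage caused by handling.

5. Chill the plugs, irradiate them on ice and transfer them straight to cold lysis solution. Complete lysis under the handbook's conditions, since lysis temperature can affect the apparent yield.

6. Run treated and control plugs beside size markers that cover the megabase range.

7. Check the fragment distribution before preparing a large batch. Random breakage should give a broad smear with a number-average size near two megabases. Allow for the fact that longer fragments bind more stain and that the largest may remain unresolved.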